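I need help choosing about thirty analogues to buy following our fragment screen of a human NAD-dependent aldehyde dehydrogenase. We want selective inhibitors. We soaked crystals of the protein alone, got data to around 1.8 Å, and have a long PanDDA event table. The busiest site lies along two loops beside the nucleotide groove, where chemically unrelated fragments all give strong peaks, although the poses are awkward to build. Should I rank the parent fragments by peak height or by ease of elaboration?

Your busiest site sits on cofactor-binding loops in crystals that contain no cofactor. Those loops may vary between crystals even at 1.8 Å, and PanDDA would flag that variation whatever you soaked. Either ranking could have you buying analogues of compounds that never bound, so hold the order.

Look for the same events in solvent-only datasets, complete the ground-state model and rerun. If the loop events persist, repeat the screen with NAD co-crystals. Try 5 mM NAD with 20 mg/ml protein before setting drops, leaving out aldehydes and inhibitors. With L as free NAD in the drop, L/(L + Kd) should exceed 0.95. The pocket you lose is a poor place to seek selectivity.

Support for this remedy is still sparse, so verify it before using the whole library. Make sure a mock soak preserves NAD and loop order, adding NAD to the soak if necessary, and pilot roughly 40 blanks with some fragments. Then buy around hits whose event density matches the compound, including any convincing ones from the first screen, and assay them for inhibition.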